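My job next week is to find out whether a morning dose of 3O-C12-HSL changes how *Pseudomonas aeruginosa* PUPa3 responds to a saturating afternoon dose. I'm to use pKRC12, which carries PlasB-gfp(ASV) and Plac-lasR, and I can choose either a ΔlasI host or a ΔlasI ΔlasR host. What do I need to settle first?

The double mutant is tempting, but this plasmid delivers no measurable LasR activity in PUPa3. Other labs' results vary, so I'd need to see complementation myself before using it.

I can't assume which dose saturates, either. I'll run log steps from about 1 nM to at least 10 µM and confirm that the curve flattens.

Even tagged GFP takes hours to fade here, so leftover morning fluorescence could masquerade as priming. I'll take the ΔlasI host, time its recovery after low and high doses, and let that determine the second dose's timing.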